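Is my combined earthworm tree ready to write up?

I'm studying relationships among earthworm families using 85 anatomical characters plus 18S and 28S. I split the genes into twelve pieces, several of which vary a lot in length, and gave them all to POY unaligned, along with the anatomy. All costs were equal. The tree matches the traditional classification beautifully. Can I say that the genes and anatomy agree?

All twelve pieces were free to realign while anatomy helped choose the tree. That can manufacture agreement, equal costs notwithstanding, because bases shift to fit the anatomical groups.

Align to rRNA secondary structure and load the trustworthy regions, gaps included, as prealigned. Leave only the ambiguous stretches unaligned, in separate fragments, and keep non-homologous helices apart. Rerun, then compare both combined trees with a sequence-only tree. If strong molecular clades are missing only from your original, doubt the agreement. Do make that comparison, since this remedy has limited validation and cannot guarantee the true tree.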